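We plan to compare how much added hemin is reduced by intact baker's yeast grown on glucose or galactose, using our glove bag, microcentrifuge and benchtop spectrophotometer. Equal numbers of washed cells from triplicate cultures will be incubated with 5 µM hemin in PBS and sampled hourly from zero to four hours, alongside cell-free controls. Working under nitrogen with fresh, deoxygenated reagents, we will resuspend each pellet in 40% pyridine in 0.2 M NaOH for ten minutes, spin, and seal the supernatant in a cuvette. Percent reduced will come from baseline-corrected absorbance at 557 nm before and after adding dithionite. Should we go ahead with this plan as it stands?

We need the iron's oxidation state in the cuvette to be the one it had in the pellet, so let's follow a sample through. Nitrogen, deoxygenated reagents and sealing deal reasonably with reoxidation. Dithionite comes after the first reading, so it only sets the fully reduced reference. Galactose-grown cells contain more cytochromes, but we could subtract their contribution using cells without hemin.

The ten minutes in pyridine and NaOH are harder to dismiss. Alkali breaches the cells and releases glutathione, other thiols and NADH, while turning thiols into more reactive thiolates. Pyridine coordinates the ferric heme and makes it easier to reduce. We are therefore mixing a good electron acceptor with the cell's reductants, with no oxygen to reverse the reaction.

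Is there enough reductant to matter? Suppose we use a millilitre containing 5 nmol of hemin and a hundred million cells. Their volume is about 4 µL, so glutathione at a few millimolar supplies roughly 10 to 20 nmol before we count protein thiols. Even tenfold fewer cells could matter, especially as only some hemin will pellet. We do not know the exact rate, but we cannot assume ten minutes is too short.

Our cell-free controls lack these reductants and would look reassuring regardless. The zero-hour sample might expose the problem, but subtracting it would not fix it, since hemin binding and metabolite pools change over four hours in PBS. Those pools also depend on carbon source, so extraction alone could give us a reproducible glucose versus galactose difference.

We should not run this as it stands, because there is a serious risk of measuring reduction that happens after lysis. We should first add ferric hemin at the extraction step to hemin-free pellets from both media, reading against unspiked pellets. Unless that spike stays oxidised, the time course needs a readout that keeps the cells intact.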